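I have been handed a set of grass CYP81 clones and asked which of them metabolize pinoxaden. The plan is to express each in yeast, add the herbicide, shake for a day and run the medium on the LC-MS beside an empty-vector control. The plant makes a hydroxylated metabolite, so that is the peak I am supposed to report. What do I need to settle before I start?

My target list is too short. After a day in yeast, grass CYP81s that oxidize pinoxaden give the carboxylic acid, with no alcohol detectable in the medium, so I would be marking working enzymes as inactive. I need [M+H]+ 347.160 for the de-esterified acid alongside 333.181 for the alcohol. Acid that depends on the P450 counts as turnover once fragmentation confirms it. Cultures also miss some activities that microsomes reveal, and vice versa. I will search for both ions and take every blank clone through microsomes before reporting it as inactive.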